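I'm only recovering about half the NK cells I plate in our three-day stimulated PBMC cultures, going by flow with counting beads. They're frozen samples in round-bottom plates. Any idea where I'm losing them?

My best bet is that they're dying in culture, since thawed NK cells survive poorly without cytokine support. Try 1 to 5 ng/mL IL-15 if your readout tolerates some priming.

Next comes incomplete harvesting, because activated cells stick and clump. Pipette thoroughly, add cold PBS with 2 mM EDTA for ten minutes, and inspect the emptied wells. Also check your gates, as blasts outgrow the resting lymphocyte gate and stimulation strips CD16. Use generous scatter limits, then live CD3-negative, CD56-positive cells.

To locate the loss, count spare wells at 0, 24 and 72 hours, adding antibodies, viability dye and well-vortexed beads without washing. An early drop suggests thaw damage, so rest overnight and recount before plating. A later decline suggests culture conditions, while good counts throughout implicate harvesting or washes.

If a gap remains and your stimulus activates T cells, some NK cells may be picking up CD3 and leaving your gate. To check, plate a well spiked with purified, CFSE-labelled NK cells and see how many labelled singlets become CD3-positive.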